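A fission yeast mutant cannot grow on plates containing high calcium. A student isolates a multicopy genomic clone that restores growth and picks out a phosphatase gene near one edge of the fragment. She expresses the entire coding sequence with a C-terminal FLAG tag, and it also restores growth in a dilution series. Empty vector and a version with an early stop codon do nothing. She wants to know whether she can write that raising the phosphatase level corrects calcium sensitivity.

**Question 1. What alternative do her controls leave open?**

She may never have tested the normal protein. A genomic fragment that ends before the stop codon yields a protein with a vector-derived tail, and FLAG likewise extends the terminus. Either change might create the rescuing activity. The early stop shows that protein must be made, but says nothing about which ending it needs.

**Question 2. What should she do to settle it?**

She should sequence both boundaries of the insert, check for the native start and stop, and translate any frame entering the vector until it terminates, noting residues lost and gained. Above all, she should clone the intact, untagged wild-type gene, with its promoter and 3′ UTR, into the same vector. It belongs on the same calcium plates as the library clone, FLAG construct and empty vector.

**Question 3. What may she then claim?**

Similar rescue by the untagged gene supports her sentence. If it fails, she can say only that the tagged construct and library plasmid suffice, and should rebuild the exact library allele to test it alone. Too little evidence exists to predict which outcome she will get.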